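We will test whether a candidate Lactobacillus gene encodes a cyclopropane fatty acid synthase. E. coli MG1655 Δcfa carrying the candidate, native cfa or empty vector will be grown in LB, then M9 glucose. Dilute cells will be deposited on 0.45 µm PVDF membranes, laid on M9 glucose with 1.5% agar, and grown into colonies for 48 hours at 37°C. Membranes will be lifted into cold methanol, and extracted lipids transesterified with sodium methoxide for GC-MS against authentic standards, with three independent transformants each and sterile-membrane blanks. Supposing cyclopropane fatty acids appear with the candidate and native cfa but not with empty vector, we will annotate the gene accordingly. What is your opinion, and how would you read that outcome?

For this complementation to work, a Lactobacillus enzyme has to find what it needs in E. coli. Cyclopropane synthases use S-adenosylmethionine to add a methylene group across double bonds in membrane phospholipids. Lactobacilli commonly modify cis-vaccenate or oleate, and E. coli makes cis-vaccenate itself, so a suitable substrate should be present without supplements. Different headgroups or poor expression could explain a negative result, but would not undermine a positive one.

Fatty acid profiling usually starts from washed cell pellets, so I wonder what colonies on filters might bring with them. Agar and PVDF could contribute contaminants, and LB could carry over traces of lipid. However, passage through M9 and growth from dilute cells make carryover negligible, the sterile membranes reveal background, and the empty-vector colonies would reveal anything taken up from the medium. Colonies also vary internally in oxygen and growth phase, but the reaction needs no oxygen, and its stable products accumulate as growth slows. That variation should affect amounts more than presence or absence.

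The derivatization deserves a look too. Sodium methoxide requires ester-linked fatty acids and misses free ones, but these products are made on phospholipids, so they should be captured. It also spares the ring, which hot acid can damage. Cyclopropane esters can resemble monounsaturated isomers in their mass spectra, but authentic standards and the native cfa samples provide retention times to distinguish them. Finally, could the candidate merely activate a host enzyme? With cfa deleted, MG1655 has no other known route to these products, so that seems remote.

I would go ahead as planned. Given the stated outcome, I would be very confident in annotating the gene as a cyclopropane fatty acid synthase on the basis of its activity in E. coli, with little risk that the signal comes from the host or the materials.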